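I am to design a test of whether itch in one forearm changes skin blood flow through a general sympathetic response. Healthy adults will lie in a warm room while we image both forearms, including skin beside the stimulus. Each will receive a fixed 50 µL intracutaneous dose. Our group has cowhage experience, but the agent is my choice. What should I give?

My interpretation needs a stimulus with no spreading vascular effect of its own, and our experience comes from another delivery method. Such an absence may hold only while the agent stays away from certain nerve endings.

With cowhage, spicules affect about 1 cm², but injected extract flares over about 14 cm², probably through deeper mechano-insensitive C-fibres. That would swamp any nearby constriction, or pass for a sympathetic difference between arms. The extra pain would confuse matters further.

Since cowhage is nearly flare-free only on spicules, I will inject β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both are known to itch without widespread flare at these doses. I will pilot them against vehicle, scan at baseline, 1.5 and 3.5 minutes, and place my measurement regions outside any small local redness.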